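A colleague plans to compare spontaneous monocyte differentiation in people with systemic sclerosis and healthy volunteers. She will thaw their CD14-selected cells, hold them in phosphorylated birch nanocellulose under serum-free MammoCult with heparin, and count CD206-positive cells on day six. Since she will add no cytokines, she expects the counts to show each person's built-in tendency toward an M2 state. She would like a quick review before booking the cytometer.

Most people would start by treating cytokine-free gel as an unstimulated culture. This gel, however, makes most human monocytes CD206-positive, much as M-CSF plus IL-4 does on plastic. Her design would measure a response to the scaffold, and that strong induction could hide differences between groups.

She should split each person's cells among the gel, untreated plastic and cytokine-treated plastic, checking live yield and CD206 within donors to confirm how her lot behaves. I recommend using untreated plastic for the spontaneous comparison and reporting the gel cultures separately as induced M2-like differentiation.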